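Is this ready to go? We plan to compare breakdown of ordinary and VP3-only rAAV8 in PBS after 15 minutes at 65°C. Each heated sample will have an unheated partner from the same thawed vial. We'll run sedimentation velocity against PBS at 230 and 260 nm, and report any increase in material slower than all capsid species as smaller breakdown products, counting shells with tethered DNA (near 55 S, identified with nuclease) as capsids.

Unequal freeze–thaw histories would be the common objection, but each pair shares a vial. You are also using untreated material as the baseline for a small-species signal, which misleads if intact particles generate that signal and treatment changes how much.

That happens in mass photometry on bare glass. Counts below 2 MDa accompany capsid unbinding, probably arising from momentary contacts, and no buffer blank reproduces them. Heated ordinary capsids stick, while VP3-only capsids keep leaving and so look more fragmented.

That artifact, however, needs a measurement built on surface landing events. Yours follows absorbance as material moves through solution, where a capsid touching a window can't produce a slowly moving boundary. Sedimentation is the very method used to check those doubtful counts. Go ahead with the PBS reference, integrate the slower material at both wavelengths, and compare each heated sample with its partner as planned.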